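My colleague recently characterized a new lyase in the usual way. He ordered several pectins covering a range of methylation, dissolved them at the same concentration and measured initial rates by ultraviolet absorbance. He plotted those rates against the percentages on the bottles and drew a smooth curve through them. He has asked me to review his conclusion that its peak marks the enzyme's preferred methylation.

Commercial pectins vary in chain length as well as methylation, and length can be the better predictor of lyase activity. His peak might therefore just mark the most degraded product. Some enzymes show no size trend, and the link is an association, so he needs his own estimate.

I recommend widening the panel to roughly fifteen products, some sharing similar methylation. He should measure their number-average molecular weights by size-exclusion chromatography and determine methylation, acetylation and galacturonic acid content chemically. After standardizing these four variables, he should regress rate on all of them plus the squared methylation term. The fit is convincing only if size and methylation do not track each other closely and no single product's removal overturns it. A cheaper option is to compare only products with matching size profiles.

His single concentration is the other weakness. Methylation frequently shifts Km much further than Vmax, so the peak can flatten or move as substrate increases. He should fit Michaelis–Menten curves between 0.01 and 2 mg/mL for three long, size-matched pectins of zero, moderate and high methylation, and keep his claim only if both analyses agree.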